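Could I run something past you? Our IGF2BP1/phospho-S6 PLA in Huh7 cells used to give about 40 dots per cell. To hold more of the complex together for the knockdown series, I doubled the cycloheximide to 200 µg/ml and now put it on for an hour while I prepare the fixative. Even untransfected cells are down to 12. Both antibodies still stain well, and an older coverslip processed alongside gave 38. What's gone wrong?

The hour in 200 µg/ml cycloheximide is the likeliest cause. A brief pulse stalls ribosomes, whereas a strong, prolonged block can also induce eIF2α phosphorylation, a marker of initiation arrest. Ribosomes stay on the mRNA, but proteins that need active translation can leave, so both antigens can stain well without remaining close together. Prepare the fixative first, return to 100 µg/ml for your original timing (15 minutes at most), and fix immediately. Don't swap in untested emetine, which can also lower the signal.

The older coverslip clears the antibodies and PLA reagents, but leaves two other possibilities:

- The new fixative may differ in strength or condition. Use fresh 4% formaldehyde for 10 to 15 minutes, with your original permeabilisation.
- The cultures may have changed. Crowding or spent medium reduces translation and S6 phosphorylation, so use cells at 60 to 70% confluence, fed at a consistent time.

To check this for IGF2BP1, fix untransfected sister coverslips with one batch of fixative after no drug, the short pulse, and 200 µg/ml for an hour. If only the last is low, you have your answer. If all are low, replace the formaldehyde stock, then try an earlier passage. If the untreated cells give about 40, you can drop cycloheximide altogether. If you keep the pulse, blot parallel wells to confirm that phospho-eIF2α stays at baseline relative to total.

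For the knockdown series, stagger additions so every well gets the same exposure. Repeat any samples already given the long treatment, since a baseline of 12 leaves little room to measure a decrease.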